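A clock biologist who sees the proteins PER and TIM take hours to enter the nuclei of cultured fly cells will naturally assume that a timer is at work. In some sublines, however, part of the delay probably reflects a shortage of the transport factor importin α1. More generally, a shortcoming of the standard material can be read as the natural pace of a process.

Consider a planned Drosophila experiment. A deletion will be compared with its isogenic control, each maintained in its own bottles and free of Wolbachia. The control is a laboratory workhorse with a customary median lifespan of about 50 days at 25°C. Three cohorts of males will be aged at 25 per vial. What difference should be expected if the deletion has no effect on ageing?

The tempting answer, none, treats the workhorse's pace of dying as natural. As with the cells, familiarity may conceal a handicap, for healthy wild types can reach 70–90 days. If the control alone loses a fraction f of its life, an unaffected mutant appears to gain f/(1−f). A fall from 75 days to 50 thus gives an inert deletion a 50% benefit in every cohort.

Whereas the cells seem to need something added, the flies may need something removed. Nora virus commonly circulates unnoticed through feces and is a probable cause of such losses. Screen every stock by RT-qPCR, using flies aged three weeks or more. If any is positive, immerse embryos of all lines in 3% bleach for three minutes, followed by two one-minute rinses in distilled water. Recolonize from fresh food, since feces from untested flies can undo the cleaning. Confirm that descendants are negative before collecting, keep them away from other stocks, and retest each cohort in old age.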